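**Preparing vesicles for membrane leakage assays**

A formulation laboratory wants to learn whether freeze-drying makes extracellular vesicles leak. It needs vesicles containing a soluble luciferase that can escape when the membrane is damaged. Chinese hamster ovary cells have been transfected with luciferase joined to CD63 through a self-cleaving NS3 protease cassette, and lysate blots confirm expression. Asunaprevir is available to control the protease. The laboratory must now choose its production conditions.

Grow the producer cells without asunaprevir. Uninhibited cleavage appears slow enough for some fusion to enter vesicles before releasing its cargo. Inhibiting during production leaves cargo tethered, and warming purified vesicles for up to 72 hours releases no appreciable amount. Tethered luciferase would make damaged vesicles seem intact. Harvest at 48 hours, purify cold, and blot for luciferase, calculating free/(free + fusion). The evidence is limited to Cre in one human line, so verify release in hamster cells against a small culture given 3 µM asunaprevir, which marks the uncleaved band.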